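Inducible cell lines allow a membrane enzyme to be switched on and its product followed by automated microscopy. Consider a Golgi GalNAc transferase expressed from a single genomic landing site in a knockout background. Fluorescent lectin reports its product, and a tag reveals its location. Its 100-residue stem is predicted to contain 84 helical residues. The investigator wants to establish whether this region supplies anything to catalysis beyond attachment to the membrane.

Build at least three flexible replacements, including one about half the native length, and judge the need for the sequence from the one that works best. A replacement with the native residue count is not a length control. Helices span about 1.5 Å per residue, compared with 3.5 Å for extended chains, and an overlong tether can impair an enzyme just as a short one can.

Begin with the secondary structure prediction. Choose a minimal glycine-serine linker, one at 50–60% of the native count and one near the full count. Here, 5, 55 and 100 residues would serve, with 55 the leading candidate. Another estimate is (1.5 × helical residues ÷ 3.5) + nonhelical residues, which gives 52. This matches only maximum reach. Neither guide is well validated, and they may not suit disordered stems or those containing folded domains.

Next, induce the series alongside wild type and quantify lectin staining. Also measure lysate activity divided by enzyme abundance. Include cleaved species likely to retain the complete catalytic domain, since leaving them out can overstate specific activity. Image endoplasmic reticulum and Golgi markers in parallel wells. A weak variant retained in the reticulum may have a folding or transport problem that a different length would relieve.

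Now examine the strongest variant. One complete rescue establishes that the native sequence is dispensable for activity at that induction level, however badly the others perform. Lower the induction to see whether this holds near endogenous abundance. If no variant rescues, build further lengths around the strongest. Single-helix deletions and a soluble stemless enzyme provide independent checks.

Finally, test the stem's other possible roles. Use a cycloheximide chase to measure stability and co-immunoprecipitation of differently tagged copies to measure assembly. An enzyme with normal activity may still depend on its stem for a normal lifetime or for association with other copies.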